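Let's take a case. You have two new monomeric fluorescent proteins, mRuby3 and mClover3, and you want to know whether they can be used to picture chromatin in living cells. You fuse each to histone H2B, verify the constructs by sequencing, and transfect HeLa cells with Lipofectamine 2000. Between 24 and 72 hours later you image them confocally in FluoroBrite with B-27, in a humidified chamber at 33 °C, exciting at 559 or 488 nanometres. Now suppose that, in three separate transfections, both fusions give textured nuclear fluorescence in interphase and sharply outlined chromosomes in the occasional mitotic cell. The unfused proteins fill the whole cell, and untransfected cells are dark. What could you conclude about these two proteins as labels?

Let's start with what separates our samples from their comparisons. Untransfected cells share the medium, temperature and optics, and they are dark, so autofluorescence isn't supplying the picture. The unfused proteins share the transfection and fluorophore, and they fill the cell, so the pattern comes from adding H2B.

Could H2B merely be concentrating the protein in the nucleus, with aggregates providing the texture? The unfused controls wouldn't cancel that, since they never get concentrated in the same way. But now we look at mitosis. Once the nuclear envelope breaks down, unbound protein should disperse and aggregates should remain as blobs. We instead see sharply outlined chromosomes, so much of the label must be on chromatin.

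We might also ask whether attaching a roughly 27-kilodalton protein to a 14-kilodalton histone disturbs packing or segregation. It could at high expression, and our controls don't measure that. However, the fusion is diluted among endogenous H2B, and nucleosomes generally tolerate tags of this size. To undermine our conclusion, the disturbance would have to make the labelled structures unrecognisable as chromatin, yet we see the expected forms in both interphase and mitosis. Finding only occasional mitotic cells is normal in an unsynchronised culture, and doesn't suggest a block.

So we can conclude that both mRuby3 and mClover3 fluoresce as H2B fusions, localise correctly and work as labels for interphase chromatin and mitotic chromosomes in living HeLa cells under these conditions. Claims about unchanged division timing or superiority to other labels would need their own measurements.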